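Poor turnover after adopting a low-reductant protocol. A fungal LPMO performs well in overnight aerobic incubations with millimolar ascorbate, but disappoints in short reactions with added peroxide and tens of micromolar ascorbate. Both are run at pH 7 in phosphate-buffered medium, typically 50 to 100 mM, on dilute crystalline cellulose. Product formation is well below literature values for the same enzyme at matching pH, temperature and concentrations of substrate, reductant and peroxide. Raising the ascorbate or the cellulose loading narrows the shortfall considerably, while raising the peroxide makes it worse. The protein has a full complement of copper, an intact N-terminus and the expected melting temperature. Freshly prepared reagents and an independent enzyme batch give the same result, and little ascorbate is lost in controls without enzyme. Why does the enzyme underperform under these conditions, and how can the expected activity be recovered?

My best bet is the phosphate buffer, which is missing from the conditions you matched to the literature. Phosphate can bind the Cu(II) site of some LPMOs and slow its reduction, though others are barely affected, so test yours. Millimolar ascorbate hides this, especially overnight, when slow peroxide generation limits the rate. With tens of micromolar ascorbate, reduction can become limiting, leaving much of the enzyme idle.

That would also explain your other results. Reduced enzyme on cellulose can turn over many times per priming event, whereas unbound enzyme is reoxidized by peroxide and must be reduced again. More cellulose lessens that need, more ascorbate meets it, and more peroxide increases it.

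Exchange the enzyme and wash the cellulose into 20 to 50 mM MOPS at pH 7, or the exact published buffer. Compare time courses over 2 to 30 minutes with 0, 10, 50 and 100 mM phosphate added back, holding pH constant. Include a sodium sulfate control at matched ionic strength, since chloride can itself bind the copper. Compare initial rate and final yield separately, because phosphate can also hasten inactivation, cutting yield even when the initial rate is normal. If either improves without phosphate and falls on adding it back, changing buffer is the fix. A gap in initial rate that closes as you raise ascorbate from 25 to 800 µM points to slow reduction. Avoid citrate, which also binds copper.

The next candidate is oxidative self-inactivation of unbound enzyme, which also worsens with more peroxide and less cellulose, and can occur in any buffer. It gives a normal start followed by an early plateau. Add fresh enzyme to one stalled sample and ascorbate to another, with peroxide still present. Rescue by enzyme alone means damage, while rescue by ascorbate suggests that futile cycling has depleted the reductant, which your enzyme-free controls would miss. Either way, preincubate the enzyme with cellulose for 30 minutes, add peroxide in 10 to 20 µM portions, and start with ascorbate.

If buffer makes no difference, check your cellulose against the published source, since accessible surface varies at equal mass. If you must keep phosphate, use about 10 mM, with 0.5 to 1 mM ascorbate and around 10 g/L cellulose. At that much ascorbate, copper released from damaged enzyme can generate extra peroxide and inflate yields, so check the time course too.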